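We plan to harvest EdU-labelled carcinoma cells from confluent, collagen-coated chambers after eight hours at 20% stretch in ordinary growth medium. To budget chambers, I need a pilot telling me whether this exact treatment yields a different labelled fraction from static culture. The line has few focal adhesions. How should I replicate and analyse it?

Best answer: Your treatment acts through several routes at once, and opposing routes can leave a total unchanged. Even with sparse adhesions, stretch can activate focal adhesion kinase (FAK), whose growth signal probably covers up inhibition from junctions. Labs differ on this, so if you ever make claims about junctions, check with FAK inhibited before and during stretch, knockdowns included.

But cancellation only misleads someone who reads the total as one of its parts. Your budget depends on the total itself, however it comes about.

Keep your ordinary medium. Run stretched and static chambers together in at least four independent experiments, divide each stretched fraction by its static partner, and report the mean log ratio with its confidence interval.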